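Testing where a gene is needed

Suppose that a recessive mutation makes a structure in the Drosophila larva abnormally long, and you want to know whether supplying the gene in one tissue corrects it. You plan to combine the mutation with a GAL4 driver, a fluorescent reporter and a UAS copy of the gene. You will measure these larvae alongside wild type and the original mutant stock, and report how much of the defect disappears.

Each length in the rescue group reflects the mutation, the transgene and everything brought in to express and image it. A driver chromosome can itself modify a mutant phenotype, and the change can be large. If it adds as much length as the transgene removes, the rescue larvae will match the original stock, and a working transgene will appear to have failed.

The proper baseline is therefore the homozygous mutant with one copy of the same driver chromosome and the same reporter. Call its mean length D. Let R be the mean for that genotype plus the rescue transgene, and W the mean for wild type. Report D − R with its confidence interval, and calculate the fraction rescued as (D − R)/(D − W). Include mutants carrying only the transgene to detect leaky expression.

Mutants without the driver are an adequate baseline when stage-matched siblings with and without it, sharing the reporter and imaged identically, agree within an interval narrower than the smallest rescue that matters. Unless you have shown that agreement, measure rescue from D.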